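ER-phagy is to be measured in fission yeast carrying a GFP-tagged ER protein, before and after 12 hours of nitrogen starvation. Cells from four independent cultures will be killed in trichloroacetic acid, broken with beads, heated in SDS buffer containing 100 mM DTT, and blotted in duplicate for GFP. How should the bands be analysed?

The signal depends on an enzymatic step, and anything that hinders such a step can make the underlying process seem slower. Soil ecologists face a related difficulty when added sugar lowers carbon dioxide output from organic matter, possibly without slowing its breakdown.

DTT can indeed inhibit the vacuolar proteolysis that frees GFP, so cultures treated with it may rank falsely below starved ones. To do so, however, it must reach living cells. Here it arrives after the acid has stopped proteolysis and fixed the proportion cleaved.

The standard analysis therefore applies. Calculate free GFP / (free GFP + full-length protein) for each lane, average the duplicates, and report the rise on starvation as four paired differences, one per culture.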